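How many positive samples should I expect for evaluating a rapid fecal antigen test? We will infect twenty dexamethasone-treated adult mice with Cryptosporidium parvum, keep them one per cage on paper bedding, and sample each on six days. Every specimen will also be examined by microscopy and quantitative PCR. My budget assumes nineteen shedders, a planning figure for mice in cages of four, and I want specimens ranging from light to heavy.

The usual concern would be microscopy mislabelling light positives, but your PCR on every specimen provides a check on that. I am more interested in a forecast borrowed from animals that live differently from yours. An infection rate belongs to the host and its surroundings together, so an arrangement that keeps samples tidy can also change what is in them.

In your plan that arrangement is the private cage. Its effect could not be guessed from first principles, and nobody knows the cause, but immunosuppressed mice living alone shed C. parvum less often and less heavily. Expect eleven or twelve shedders, and roughly a third of your 120 specimens to have detectable oocysts, where groups would give about two thirds. Counts may be several to tens of times lower. These sizes rest on thin evidence, but you risk a panel short of heavy positives, which would make the test's overall sensitivity look poorer than it would across your intended range.

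To avoid weakening the infection, house the twenty mice as five cages of four throughout. You can then reasonably plan on eighteen or nineteen shedders. Keep specimens traceable by marking each mouse and standing it in its own clean beaker for about ten minutes at each collection. Sample all of them every time, because cagemates can differ enormously. If single cages are compulsory, budget for 55–60% shedding, and check that the panel would still be adequate at 40% with much lower counts.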